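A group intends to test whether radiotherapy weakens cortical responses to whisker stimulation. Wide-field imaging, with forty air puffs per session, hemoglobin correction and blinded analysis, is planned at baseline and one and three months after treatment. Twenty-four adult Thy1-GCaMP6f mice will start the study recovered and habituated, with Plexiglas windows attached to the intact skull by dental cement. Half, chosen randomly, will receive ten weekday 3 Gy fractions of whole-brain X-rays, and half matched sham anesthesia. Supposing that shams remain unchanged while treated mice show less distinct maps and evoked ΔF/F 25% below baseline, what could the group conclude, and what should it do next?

The signal begins as whisker-driven activity, becomes calcium entry and GCaMP fluorescence, and passes through brain, meninges, skull, cement and Plexiglas before being divided by resting fluorescence. Unchanged shams argue against aging, repeated anesthesia, habituation and ordinary window deterioration. Forty puffs limit trial noise, and blinding limits analytical bias. None of these addresses a change that radiation itself causes along the light path.

Some photons are absorbed by blood, and radiation can alter vessels, but hemoglobin correction addresses most of that loss. Others could be absorbed by discolored Plexiglas, although appreciable darkening of acrylic generally takes doses in the kilogray range, far above the 30 Gy delivered here.

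The living layers are harder to dismiss. The skull and meninges receive essentially the full dose, and bone remodeling, inflammation or separation at the cement interface could increase scattering or background fluorescence in treated mice alone. Uniform dimming would cancel in ΔF/F. Scattering, however, spreads light from the active barrels into their surroundings and mixes in light from inactive cortex, while added autofluorescence enlarges the denominator. Together these could produce less distinct maps and a 25% smaller peak with no change in firing. This is a risk rather than an established explanation, but it predicts the same observations as the hypothesis, and normal resting brightness would not exclude it.

The group could therefore conclude that irradiation reduces the optically measured response, but not yet that cortical activity is weaker. The next step should be terminal electrophysiology in barrel cortex of the same treated and sham mice after the three-month session, using the same puffs, since electrodes bypass both the overlying tissue and the indicator. If evoked spiking and field potentials are also reduced, a neural deficit is supported and work on its mechanism is justified. If they are preserved, with intervals tight enough to exclude a comparable decline, the imaging result should be treated as a probable change in optics or calcium reporting.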